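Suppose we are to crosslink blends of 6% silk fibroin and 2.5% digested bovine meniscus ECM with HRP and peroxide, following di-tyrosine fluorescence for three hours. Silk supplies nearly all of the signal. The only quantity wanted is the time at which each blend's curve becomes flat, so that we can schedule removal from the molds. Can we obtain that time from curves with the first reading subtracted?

Write a blend's reading as F(t) = A + X(t) − L(t), where A is the initial fluorescence, X is the gain from crosslinking and L is any loss of background. Subtracting the first reading leaves X(t) − L(t).

The term L matters when we want the size of the gain in meniscus ECM alone. With HRP and peroxide, that material dims for about ten minutes and rises only slightly afterward, so the subtracted curve can be negative.

Here we want only the time at which a large, silk-driven rise stops. Let the baseline be any constant c, and define Y(t) = F(t) − c. Between two readings,

slope = [Y(t₂) − Y(t₁)] / (t₂ − t₁) = [F(t₂) − F(t₁)] / (t₂ − t₁).

The constant cancels. Choosing the ten-minute reading instead of the first would slide the curve vertically while leaving every slope, and hence the plateau time, exactly as it was.

Therefore, subtract the first reading, calculate successive slopes, and report the time after which they stay near zero, using one threshold for all blends.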